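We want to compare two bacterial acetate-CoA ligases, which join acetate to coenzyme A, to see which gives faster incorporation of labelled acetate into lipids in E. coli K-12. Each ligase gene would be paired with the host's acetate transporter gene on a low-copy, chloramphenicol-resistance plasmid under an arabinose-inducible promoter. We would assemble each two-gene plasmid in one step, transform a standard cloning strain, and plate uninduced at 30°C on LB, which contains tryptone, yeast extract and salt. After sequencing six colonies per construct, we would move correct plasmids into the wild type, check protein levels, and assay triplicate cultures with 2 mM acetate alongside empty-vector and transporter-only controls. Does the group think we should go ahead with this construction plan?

The construction would be in trouble if the inserts harmed the cloning strain, because the colonies we recovered would then be enriched for broken plasmids. Excess transporter can stress the membrane, and an active ligase consumes ATP and coenzyme A. Both burdens depend on expression, though. The arabinose promoter leaks little without inducer, LB supplies no meaningful arabinose, and low copy number and growth at 30°C reduce the load further. Although there is no added glucose to tighten repression, we have little reason to expect selection against correct clones.

Ordinary assembly errors could also leave one ligase looking inactive, but sequencing will expose them. Even if only half the colonies were correct, the chance of all six being wrong would be one in 64 per construct, and we could simply pick more.

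Once we move into the wild type, the host's own ligase and its acetate kinase pathway will also feed label into lipids, and extra transporter might increase that flow. The empty-vector and transporter-only cultures measure those contributions, so we can judge each added ligase against the right baseline. A better-expressed enzyme could pass for a faster one, which is why the planned protein check is useful.

Could a real difference be hidden? The host can inhibit these ligases by acetylation, and fatty acid synthesis may limit incorporation once acetyl-CoA is plentiful. Either could make different enzymes look alike. However, we are asking which gives faster labelling inside E. coli, so host regulation is part of the answer, and a tie would still be informative. At 2 mM, acetate is well above the half-saturation level typical of these enzymes and too dilute to be appreciably toxic near neutral pH.

Yes, we should go ahead with the construction as planned. We are confident that it is a sound route to both plasmids and a fair comparison.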